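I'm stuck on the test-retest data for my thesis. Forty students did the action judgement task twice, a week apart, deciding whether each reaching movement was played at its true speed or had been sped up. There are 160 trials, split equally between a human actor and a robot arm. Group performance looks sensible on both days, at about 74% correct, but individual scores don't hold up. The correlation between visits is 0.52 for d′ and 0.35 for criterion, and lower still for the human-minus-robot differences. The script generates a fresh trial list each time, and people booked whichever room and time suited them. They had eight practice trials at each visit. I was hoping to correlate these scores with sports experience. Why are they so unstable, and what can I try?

Most likely you have too few trials to rank people precisely, which is common in tasks that work well for groups. In order, I'd consider these causes:

1. Sampling noise is substantial. At your accuracy, each d′ has a standard error of about 0.2, and the human-minus-robot difference about 0.4. Doubling the trials should lift overall d′ reliability towards 0.7.
2. Fresh lists may vary in difficulty. Give everyone the same clips and speeds, with exactly half sped up for each actor.
3. Eight practice trials barely establish what true speed looks like, so criterion wanders. Give about 30 with feedback, covering both actors.
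4. Rooms and times add variation in playback and alertness. Use one setup, check for dropped frames, and match booking times.

To separate these, calculate split-half reliability within each visit, with the Spearman-Brown correction. Values near your retest correlations implicate trial numbers. Much higher values mean something changed between visits, so check list difficulty, room switches and early versus late trials.

For the thesis, average both visits, which gives reliability of about 0.68 for d′ and 0.52 for criterion. Make overall d′ your main measure and treat the differences as exploratory. A true correlation of 0.4 with sports experience would appear as about 0.33, needing roughly 70 people for 80% power. If you can recruit more, target athletes and non-players to widen the range.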